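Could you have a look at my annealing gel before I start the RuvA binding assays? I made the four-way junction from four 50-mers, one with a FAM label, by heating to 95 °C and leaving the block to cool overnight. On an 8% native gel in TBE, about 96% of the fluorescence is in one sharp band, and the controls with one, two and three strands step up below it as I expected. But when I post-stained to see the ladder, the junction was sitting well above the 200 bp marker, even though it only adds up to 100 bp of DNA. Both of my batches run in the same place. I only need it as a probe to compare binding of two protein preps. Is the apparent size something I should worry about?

No, that is normal for a four-way junction, and from your description the probe is ready to use. Branched DNA moves through polyacrylamide much more slowly than a duplex of the same mass, so a linear ladder can't tell you its size. In TBE, with no magnesium, the junction also opens into an extended cross. The useful evidence is the stepwise shift as you add strands, and 96% in one sharp band, with both batches running alike, is good enough to skip gel purification.

For comparing the RuvA preps, I'd start like this:

1. Use about 5 to 10 nM junction, or less if your imager allows, and take it from the same batch for both proteins.

2. Titrate each prep in twofold steps from about 1 to 500 nM, with a lane containing no protein. Measure both stocks by the same method and be consistent about monomer or tetramer concentrations.

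3. Bind for 15 minutes on ice in 50 mM Tris at pH 8, 5 mM EDTA, 1 mM DTT, 0.1 mg/ml BSA and 5% glycerol. Match the amount of protein storage buffer across tubes, since salt affects binding.

4. Run both series on one cold 5 to 6% native gel in 0.5× TBE. Keep tracking dye in a spare lane, because it can interfere with imaging, and scan FAM before any staining.

5. Plot the fraction bound against protein concentration, ideally from three independent titrations. You may see two shifted bands, corresponding to one and two tetramers on the junction, so count both as bound.

RuvA binds tightly, so at these probe concentrations you may be measuring the amount of active protein more than its affinity. That suits a comparison of preps: if one takes twice as much protein to shift half the probe, it has roughly half the binding activity.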